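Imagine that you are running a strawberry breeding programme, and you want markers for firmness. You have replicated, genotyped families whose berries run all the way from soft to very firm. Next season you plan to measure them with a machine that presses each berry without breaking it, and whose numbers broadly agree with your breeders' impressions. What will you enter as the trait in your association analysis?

Notice that range, from soft to very firm. In such families, trained assessors find associations that a compression tester misses, even though the methods correlate. We don't know that this holds for every population or machine, so measure your berries both ways. Compress them first, then score skin and flesh separately on nine-point scales. Compare heritability, and compare how well markers predict held-out genotype means. Unless the machine matches your people on both, enter the two hand scores as your primary traits.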